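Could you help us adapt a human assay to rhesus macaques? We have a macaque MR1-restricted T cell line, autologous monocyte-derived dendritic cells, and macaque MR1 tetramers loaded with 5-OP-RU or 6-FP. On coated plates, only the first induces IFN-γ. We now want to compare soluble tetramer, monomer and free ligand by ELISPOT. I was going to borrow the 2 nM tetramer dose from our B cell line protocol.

Your first job is to validate the 6-FP control with the dendritic cells present. They take up tetramer and can move its cargo onto their own MR1, which your coated plates never tested. With human dendritic cells, an otherwise silent 6-FP tetramer can stimulate at high doses. That evidence is limited to one clone, so whether it happens in macaques is for you to measure.

1. Run matched series of both tetramers from 0.01 pM through 2 nM. Human dendritic cells can need several hundredfold less agonist than cell lines, so your borrowed dose may be far too high.

2. Define background with dendritic cells and T cells alone. Compare every 6-FP dose against it and draw the whole control curve, looking especially at the top. Assuming it is flat could overstate specificity.

3. Select a dose with a clear, submaximal 5-OP-RU response and a control still at background.

4. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope and EC50 the half-maximal dose. For a control that never levels off, simply state where it starts rising.

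5. Follow up any rise using coated reagent, cultures without dendritic cells, and anti-MR1 versus isotype antibody. Block across the series, because saturation can hide even a large shift.

6. Titrate monomer and free ligand too. Express all doses per ligand, multiplying tetramer concentration by four on the assumption of full occupancy. Compare EC50 values with an extra sum-of-squares F-test.

7. Check transfer in MR1-knockout presenting cells. The 5-OP-RU response should vanish, return with wild-type MR1, and stay absent with a mutant that cannot present it.

That last check will not explain a 6-FP response. Trace agonists, increased surface MR1 and innate activation by contaminants remain untested possibilities, so do not label 6-FP an agonist without separate controls.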